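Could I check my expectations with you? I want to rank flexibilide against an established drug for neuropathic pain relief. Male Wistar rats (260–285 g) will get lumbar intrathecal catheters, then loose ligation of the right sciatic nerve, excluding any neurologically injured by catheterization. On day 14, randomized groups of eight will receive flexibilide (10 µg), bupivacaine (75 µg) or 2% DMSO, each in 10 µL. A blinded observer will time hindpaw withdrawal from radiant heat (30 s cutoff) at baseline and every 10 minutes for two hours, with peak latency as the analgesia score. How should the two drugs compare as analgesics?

Withdrawal latency measures pain sensitivity only while the rat can feel the stimulus and move its paw, so both drugs need considering in that light.

Flexibilide could conceivably weaken the hindlimbs, but it would need to do so enough to delay a simple reflex. It is an anti-inflammatory soft-coral compound, expected to reduce hypersensitivity by damping spinal neuroinflammation, and nothing here suggests conduction block at 10 µg. A motor check is sensible, but substantial impairment is unlikely.

Bupivacaine is different. A dose of 75 µg in 10 µL is a 0.75% solution, a full spinal anaesthetic concentration, delivered beside the lumbar roots. It blocks sodium channels in motor as well as sensory fibres, and should cause bilateral hindlimb weakness or paralysis within minutes, lasting very roughly 20 to 40 minutes. The first readings fall within that period, and scoring the peak selects precisely those readings. Excluding catheter-injured rats does not address this, and visible paralysis would also unblind the observer.

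Bupivacaine will therefore probably reach or approach the 30 s cutoff and appear to win, while flexibilide, if effective, gives a smaller rise towards normal latency. That would not rank them as analgesics, because the bupivacaine score reflects spinal anaesthesia with motor block and is capped by the cutoff. A better comparator is intrathecal gabapentin at a dose confirmed to spare movement. Motor function and the uninjured paw should be assessed at each time point, and the drugs compared by reversal of hypersensitivity towards pre-ligation values over time, ideally at several doses. Bupivacaine can remain as a check of catheter placement.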